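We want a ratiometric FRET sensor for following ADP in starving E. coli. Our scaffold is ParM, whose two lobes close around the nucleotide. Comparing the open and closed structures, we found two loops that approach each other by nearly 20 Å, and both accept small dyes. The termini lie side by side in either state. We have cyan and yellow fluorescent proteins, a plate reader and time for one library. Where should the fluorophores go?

Those loops have been shown to accept only dyes. Two whole proteins there may obstruct folding or closure. The adjacent termini are the better first choice, because FRET depends on orientation as well as distance.

1. Build donor–linker–intact ParM–linker–acceptor, which leaves the fold uninterrupted.
2. Cross five donors with five acceptors, covering native and circularly permuted forms. Permutation changes each fluorophore's attachment angle. Screen all 25, since good pairings are hard to predict.
3. Record full spectra before and after metabolic inhibition, alongside an established sensor. Keep reproducible, opposing donor and acceptor changes of either sign, because brightness alone can mislead.
4. Vary each linker over three, five and seven residues to tune the response.
5. Confirm a reversible donor lifetime shift, which supports genuine FRET.
6. Titrate purified sensor with ADP, ATP and mixtures, then recalibrate in cells. Fusion can tighten ATP binding enough for cytosolic ATP to mask ADP.

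Evidence for preferring termini is narrow, and reorientation remains the likely explanation. If this library fails, try exposed loops away from the pocket.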